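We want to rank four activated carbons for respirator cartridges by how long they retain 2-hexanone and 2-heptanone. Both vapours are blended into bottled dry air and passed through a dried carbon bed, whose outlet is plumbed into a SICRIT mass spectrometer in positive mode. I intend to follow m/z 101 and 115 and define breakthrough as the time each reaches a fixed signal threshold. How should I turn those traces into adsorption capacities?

Your traces must first be able to show breakthrough. As plumbed, they may stay almost flat while ketone escapes, making every carbon look too good. Without water, protonation can proceed from m/z 29, thought to be N₂H⁺. Subtracting nitrogen's proton affinity (494 kJ/mol) from the ketones' (about 840) leaves ample energy to cleave them. Both then give 45 and 55, as they would in a collision cell, so those channels cannot simply replace yours. Do not count on NO⁺ adducts either.

Add moisture downstream of the bed, so that the adsorption remains dry. Supply about three quarters of the source's intake as air bubbled through pure water, keep that share fixed, and let it settle for eight minutes or longer. Confirm water clusters at 37 and 55 in a ketone-free blank. This behaviour has had little testing across instruments, so verify 101 and 115 with the bed bypassed, and calibrate there.

For each ketone, integrate inlet minus outlet concentration over time, multiply by the flow through the bed, and divide by the carbon mass.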